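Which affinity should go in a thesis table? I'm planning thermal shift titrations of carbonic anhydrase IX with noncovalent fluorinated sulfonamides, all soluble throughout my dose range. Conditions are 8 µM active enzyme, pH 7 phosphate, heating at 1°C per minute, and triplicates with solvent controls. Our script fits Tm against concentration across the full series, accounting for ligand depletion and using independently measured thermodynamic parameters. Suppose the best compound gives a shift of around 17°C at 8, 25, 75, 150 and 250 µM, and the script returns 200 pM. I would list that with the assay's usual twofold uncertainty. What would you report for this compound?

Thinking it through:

A 17°C shift from a fluorinated sulfonamide is compatible with picomolar binding, and a fit that includes depletion and measured unfolding parameters would normally deserve its twofold uncertainty. The question is whether these data behave as that model requires.

For reversible binding at equilibrium, Tm keeps rising after the native protein is saturated, because additional free ligand keeps favouring the folded state. Between 25 and 250 µM total ligand, the free concentration rises from about 17 to 242 µM, which should add several degrees for a typical unfolding enthalpy. At 8 µM, with only one equivalent present, the shift should be smaller still. Instead, the full shift appears at one equivalent and stays there. The model cannot produce that shape, so 200 pM is probably a compromise among points it does not fit.

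A solubility ceiling would flatten the curve, but the compounds are soluble, and the controls cover solvent effects. Covalent attachment would also do it, but these ligands are described as noncovalent. Binding to unfolded protein can cause a plateau, although it would have to be surprisingly strong once the zinc site is lost.

Slow dissociation fits better. If the complex barely exchanges ligand during the few minutes of the melting transition, it unfolds as a separate species, at a temperature insensitive to free ligand. Its Tm then reflects the kinetic stability of the complex and need not measure affinity. This mechanism is likely but unproven, whereas the mismatch with the model is clear. Binding could be considerably tighter than 200 pM, though even that is not a rigorous bound.

The table should read "ΔTm about 17°C, constant from 8 to 250 µM; Kd not determinable by thermal shift." If a number is needed, it should come from a competition measurement against a characterised inhibitor, incubated until the result stops changing.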